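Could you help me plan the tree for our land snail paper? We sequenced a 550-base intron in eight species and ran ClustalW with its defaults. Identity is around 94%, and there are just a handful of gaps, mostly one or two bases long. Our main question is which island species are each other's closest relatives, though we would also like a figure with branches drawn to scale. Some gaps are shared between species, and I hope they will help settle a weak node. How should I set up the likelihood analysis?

Those shared gaps were placed by ClustalW, which matters more than how similar your snails are. It tends to pack unrelated bases into one column. A likelihood that models indels column by column assumes those bases are homologous and allows them only one insertion, so it can turn an alignment mistake into evidence for a clade. Even at 94% identity, that can cost it all of its advantage in finding the right tree, and a little more. Here is what I would do.

1. Make the analysis with gaps as missing data your primary result for relationships. Expect it to be only slightly more reliable.

2. Count the gaps of each length. A single-residue model reads a three-base gap as three events, so many such gaps, or a few very long ones, would argue against it for branch lengths too.

3. If single-base gaps dominate, use the indel model for the scaled figure and label it accordingly. Its error on a score that includes relative branch lengths can stay around a tenth lower despite misalignment.

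4. Check the choice, since the evidence covers only small simulated trees, one model, and one aligner. Generate a few hundred families like yours on known trees. Above all, strip their gaps and put them through your ClustalW defaults. Match identity and gap content to your intron at that stage.

5. Run both treatments on the original and realigned families. From the proportions of correct topologies, work out 100 × (indel − missing) / max(indel, missing) for each version, then bootstrap over the simulated trees to get an interval.

6. For the figure, scale the true and estimated trees to a mean branch length of one and compare branch score distances, where smaller is better.

7. Base each choice on the realigned families, however well the indel model does on the originals.

If your weak node resolves only when indels are modelled, describe it as tentative.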